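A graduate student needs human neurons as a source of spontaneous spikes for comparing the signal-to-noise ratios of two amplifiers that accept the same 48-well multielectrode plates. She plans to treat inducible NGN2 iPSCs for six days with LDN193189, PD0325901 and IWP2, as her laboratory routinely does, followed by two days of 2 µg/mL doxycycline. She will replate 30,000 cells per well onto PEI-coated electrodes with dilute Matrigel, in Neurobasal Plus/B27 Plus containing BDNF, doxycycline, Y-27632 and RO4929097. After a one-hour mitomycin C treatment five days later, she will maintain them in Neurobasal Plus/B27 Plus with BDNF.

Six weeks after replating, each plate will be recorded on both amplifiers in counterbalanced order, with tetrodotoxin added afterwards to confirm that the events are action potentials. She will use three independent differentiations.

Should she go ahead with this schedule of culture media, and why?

An amplifier comparison asks fairly little of a neuron. The cell must sit near an electrode and fire often enough for its spike amplitude to be measured against the background noise on both instruments. We should judge the media by whether they are likely to deliver that.

The first six days inhibit BMP, MEK and Wnt signalling, which pushes the iPSCs towards an anterior neural fate. Doxycycline then induces NGN2 to drive neuronal differentiation. Some cells will probably respond weakly, so the replated suspension will contain both young neurons and dividing progenitors, which could overgrow the electrodes during six weeks. The schedule deals with them twice. RO4929097 blocks Notch signalling and encourages them to differentiate, and mitomycin C stops those still dividing. By then, the neurons have had a week of NGN2 induction and should mostly have left the cell cycle, making them much less vulnerable to the brief treatment.

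Removing progenitors also removes a possible source of astrocytes, so synapses may mature slowly and network bursts may be weak. Furthermore, the electrodes will report only those neurons that remain attached and active. Both facts would matter if she wanted to describe normal human network behaviour. Here, however, both amplifiers record the same cells through the same electrodes, so an unrepresentative set of neurons favours neither instrument.

We might also ask whether she needs a more physiological recording medium, such as BrainPhys. That could change the firing rate, but signal-to-noise ratio depends mainly on spike size, electrode properties and the electronics. Neurobasal Plus with B27 Plus and BDNF should support spontaneous firing by six weeks, and 48 wells per plate across three differentiations leave room for some quiet electrodes. Counterbalancing handles drift after moving the plates, while tetrodotoxin distinguishes action potentials from electrical artefacts.

It is very likely that these cultures will supply enough spikes, and the opening treatment has the practical advantage of being routine in her laboratory. She should go ahead with the schedule as written.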